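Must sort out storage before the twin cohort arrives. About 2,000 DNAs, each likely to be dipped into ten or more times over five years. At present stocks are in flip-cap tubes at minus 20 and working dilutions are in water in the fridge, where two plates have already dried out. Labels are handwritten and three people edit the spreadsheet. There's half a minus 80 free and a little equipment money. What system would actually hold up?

I'll use a rarely opened archive, frozen working stocks and one barcode database, with the money going on tubes, a rack scanner and a label printer.

1. I'll archive each DNA at minus 80 in 2D-barcoded screw-cap tubes, in 10 mM Tris, 0.1 mM EDTA, pH 8. That is only 21 racks of 96.
2. A second aliquot goes in a separate, alarmed freezer. Minus 20 is fine, provided it isn't frost-free.
3. Working stocks will be 100 microlitres at 10 to 20 ng per microlitre by fluorimetry, in the same buffer and tubes at minus 20. Ten or twenty thaws matter less than evaporation and contamination. Heat-sealed plates are a cheaper option if I mostly run the whole cohort.
4. The spreadsheet becomes a database, such as REDCap or OpenSpecimen, with individual logins, an audit trail and backups. One person owns it, and every withdrawal is scanned.
5. I'll fingerprint each DNA on arrival with a small SNP panel and a sex marker. That checks zygosity but misses swaps between identical twins, so co-twins get handled separately and given dissimilar IDs.

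Before the cohort arrives, I'll rehearse with one dummy rack, then migrate old stocks as they're used. The dried plates can probably be rescued with buffer overnight and requantified, but remaking them from stock is safer.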